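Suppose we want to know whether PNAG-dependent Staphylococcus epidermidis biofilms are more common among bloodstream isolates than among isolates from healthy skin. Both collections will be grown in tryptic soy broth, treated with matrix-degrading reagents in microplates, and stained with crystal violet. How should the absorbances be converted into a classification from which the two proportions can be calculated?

Let B be the blank-corrected absorbance after buffer, and T the value after treatment. Provided B is well above background, the fraction removed is R = 1 − T/B.

Removal requires both that the biofilm depend on a component and that the reagent disable it. Thus R near zero excludes dependence only if the reagent is effective on that isolate. Periodate is ineffective on some PNAG-dependent clinical isolates, however well it strips a control strain. One untested possibility is that it opens sugar rings but leaves the backbone continuous.

Nor can a large R with proteinase K exclude PNAG, because both dependencies can coexist. These two reagents can therefore undercount PNAG dependence and distort the comparison.

It follows that we need direct cleavage. Measure R with dispersin B (20 µg/ml, 30 minutes, 30°C). As laboratories disagree about periodate resistance, some finding none, obtain R for periodate alongside it before relying on that reagent.

For each collection, count the isolates whose dispersin B removal exceeds replicate variation, including protease-sensitive ones. Divide by the number of biofilm formers tested, and compare those proportions.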